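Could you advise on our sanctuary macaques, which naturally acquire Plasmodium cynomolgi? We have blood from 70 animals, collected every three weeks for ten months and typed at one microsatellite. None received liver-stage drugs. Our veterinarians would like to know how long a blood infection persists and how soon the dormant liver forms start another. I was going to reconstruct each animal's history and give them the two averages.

Both averages are likely to come out too small. With one microsatellite, a continuing infection and a same-allele relapse look alike, and reconstruction tends to chop long infections into short pieces linked by quick relapses. This behavior is known from one family of vivax models, so test it for your macaques as follows.

1. Fit infection and clearance times by MCMC, together with allele acquisition rates, detection probability, Weibull durations, and relapse and liver-clearance rates. Use any bleeds taken a day apart to inform detection.
2. Generate artificial colonies on your three-week schedule. Include durations several times the fitted one, crossed with different shapes, detectabilities and relapse rates.
3. Analyze each colony with your original priors, and plot recovered against true values for both quantities. Read off all the true values that could have produced your results.
4. Refit the real records with relapse switched off. A similarly short duration and mostly solitary positives favor brief infections, although missed detections also break up runs.

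Unless step 3 recovers long infections, tell the veterinarians that each average is probably a minimum and that the truth could be far higher.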